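When two traits can raise a score, whatever tops the ranking may be rich in the wrong one.

Software that predicts protein partnerships is judged by how many of its best guesses prove true. Proteins bind copies of themselves far more often than they bind any given other protein, so a program favouring self-pairs can excel while discovering almost no new partners.

Ecologists meet something similar in merged land cover maps. A low forest score can mean few trees, or disagreement among the source maps. A species living in badly classified country can thus appear to shun nearly every habitat. In both fields, one number hides two contributions.

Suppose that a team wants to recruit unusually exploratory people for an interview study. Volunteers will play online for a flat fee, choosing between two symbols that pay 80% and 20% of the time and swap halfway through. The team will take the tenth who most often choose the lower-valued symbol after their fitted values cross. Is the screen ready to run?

This ranking, too, can be climbed by a second route, and selecting the extremes will collect people who took it. Habit supplies the points here, as self-pairs do for the software. After the swap, the lower-valued symbol is usually the old favourite, so the team risks interviewing its most persistent repeaters.

The screen needs changing. Waiting for values to cross doesn't help, because habit can outlast relearning by dozens of trials. Rank volunteers on lower-value choices before the swap, after learning plateaus, when habit and value agree. Then simulate players differing only in habit, or only in randomness, on the actual schedule. Recruit only if the ranking can tell them apart.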